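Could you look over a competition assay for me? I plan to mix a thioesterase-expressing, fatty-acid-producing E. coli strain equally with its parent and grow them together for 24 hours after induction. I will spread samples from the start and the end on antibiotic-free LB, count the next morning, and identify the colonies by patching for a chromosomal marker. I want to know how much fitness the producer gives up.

A cell enters your data only when its colony becomes visible, so each count reflects both survival and timing. Some fatty-acid-producing E. coli are reported to add colonies for about five days when plates spend one night warm and the rest at room temperature. If yours does this, a morning count will score some survivors as losses. Lateness itself says little, because a slow strain can survive well or badly.

Plate the mixtures alongside each strain alone and an uninoculated plate to reveal contamination. After one night at 37°C, mark every colony. Bag the plates against drying, leave them at room temperature, and recount on days two and five, continuing if numbers are still climbing. Treat both sampling times this way, since the missed share need not be equal and may not cancel.

Then patch, including the late arrivals. For each strain, calculate ln(end CFU per mL / start CFU per mL), and subtract the parent's value from the producer's. Schedule the patching and the fitness calculation for after both counts have levelled off.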